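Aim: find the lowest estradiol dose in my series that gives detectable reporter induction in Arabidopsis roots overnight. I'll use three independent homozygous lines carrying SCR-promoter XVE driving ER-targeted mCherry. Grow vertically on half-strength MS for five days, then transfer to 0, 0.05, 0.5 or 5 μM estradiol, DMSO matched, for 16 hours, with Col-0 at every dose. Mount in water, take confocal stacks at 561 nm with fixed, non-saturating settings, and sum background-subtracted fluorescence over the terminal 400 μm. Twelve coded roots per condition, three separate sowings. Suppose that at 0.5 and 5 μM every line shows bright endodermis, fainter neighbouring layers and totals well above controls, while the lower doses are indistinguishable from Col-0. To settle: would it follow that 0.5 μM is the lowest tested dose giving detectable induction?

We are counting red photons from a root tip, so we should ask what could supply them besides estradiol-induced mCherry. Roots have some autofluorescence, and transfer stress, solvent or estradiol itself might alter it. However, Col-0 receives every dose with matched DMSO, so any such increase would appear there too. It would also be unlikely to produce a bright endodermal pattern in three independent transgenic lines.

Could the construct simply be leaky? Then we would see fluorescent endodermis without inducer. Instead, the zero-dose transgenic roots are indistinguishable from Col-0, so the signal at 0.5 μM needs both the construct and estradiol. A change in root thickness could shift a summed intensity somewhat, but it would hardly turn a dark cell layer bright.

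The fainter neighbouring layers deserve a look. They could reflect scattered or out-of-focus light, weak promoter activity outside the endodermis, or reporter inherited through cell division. They could also contain protein from the endodermis, since a small amount of experimental data on ER-targeted mCherry indicates that some can end up free and pass through plasmodesmata. That causes errors when dim cells are scored as expressing. But could it make an uninduced root look induced? It could not, because movement only redistributes reporter already made, and we are summing over the whole tip.

Identifying the source of the faint signal would take high-magnification imaging of each layer and perhaps new lines with another reporter, which means months of transformation and selection. If the signal proved to be mobile protein or spillover, 0.5 μM would have induced the reporter. If it proved to be local expression or inherited protein, the same would hold. Neither outcome would alter the finding that 0.05 μM looks like Col-0 in this assay, so the work would buy nothing for this decision.

Yes, 0.5 μM would be the lowest tested dose giving detectable induction after 16 hours under these imaging conditions. We should go ahead as planned.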